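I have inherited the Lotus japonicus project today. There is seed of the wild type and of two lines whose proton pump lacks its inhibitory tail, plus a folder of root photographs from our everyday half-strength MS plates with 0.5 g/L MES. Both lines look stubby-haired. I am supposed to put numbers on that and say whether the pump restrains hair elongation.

Those roots are pushing acid into agar with only about 2.5 mM buffer. Low external pH can shorten hairs, so measuring these photographs alone could give me the effect backwards. I'll sow all three genotypes on both 0.5 g/L and 10 mM MES at pH 5.7, photograph them at equal ages, and test whether the difference from wild type depends on buffer. If stronger buffering erases or flips the deficit, acidified agar is the likely cause. I'm borrowing this concentration from Arabidopsis, so I'll also check pH beside the roots.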